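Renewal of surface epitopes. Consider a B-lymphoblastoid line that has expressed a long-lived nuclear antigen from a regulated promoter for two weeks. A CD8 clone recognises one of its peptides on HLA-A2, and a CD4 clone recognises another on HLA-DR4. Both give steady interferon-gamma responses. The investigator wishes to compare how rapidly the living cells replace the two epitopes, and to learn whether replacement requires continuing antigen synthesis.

Restarting expression would exaggerate the difference, since class II may wait days for protein to accumulate. Both epitopes should instead be removed from presenting cells. Although class II is considered resistant to brief acid washes, prolonged cold treatment can abolish recognition of both classes.

Suspend PBS-washed cells in 0.131 M citric acid and 0.066 M Na2HPO4 (pH 3.1) for 20 minutes on ice. Neutralise in excess medium, wash well and reculture beside untreated cells. Collect samples immediately and at intervals over several days, including several on the first. Fix them (1% paraformaldehyde, 10 minutes), quench (0.2 M glycine, 10 minutes) and wash to prevent further recovery.

For each clone, divide the stripped response by the unstripped response after subtracting antigen-negative background from both. Responses must be unsaturated, and the ratio should begin near zero. Published experience is narrow, so confirm survival and the ability to present added peptide.

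To identify the source, silence expression and strip both immediately and 48 hours later. Class I may recover transiently after the first strip but barely after the second, whereas class II recovers while the protein persists.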